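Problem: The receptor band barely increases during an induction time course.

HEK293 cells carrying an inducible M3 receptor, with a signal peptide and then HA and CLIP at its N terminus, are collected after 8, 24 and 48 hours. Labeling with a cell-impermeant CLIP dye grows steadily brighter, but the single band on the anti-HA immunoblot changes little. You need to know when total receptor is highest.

Likely cause: The band may represent only immature receptor. Anti-HA can fail to recognize the more abundant mature, N-glycosylated form, even on a denaturing gel. Receptor then disappears from the blot as it matures, distorting the time course.

Remedy: Change the primary antibody to an anti-SNAP antiserum that also binds CLIP. Rerun the lysates, heated at 60–65 °C in reducing sample buffer, alongside parental cells, uninduced cells and cells kept in about 6 µM tunicamycin for the whole induction.

On this new blot, disregard bands shared with parental cells. Look for a slow band that gives way to a faster one with tunicamycin. These are the mature and immature forms, respectively. Subtract background, add the two signals and divide by the loading signal at each time point. Dividing the mature signal by the sum shows whether processing changes over time.

Limits: This behavior is documented only qualitatively, for a single construct and anti-HA reagent, so confirm it by probing duplicate lanes with each antibody. No correction factor exists for your old values, and enzymatic deglycosylation may not restore HA detection.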